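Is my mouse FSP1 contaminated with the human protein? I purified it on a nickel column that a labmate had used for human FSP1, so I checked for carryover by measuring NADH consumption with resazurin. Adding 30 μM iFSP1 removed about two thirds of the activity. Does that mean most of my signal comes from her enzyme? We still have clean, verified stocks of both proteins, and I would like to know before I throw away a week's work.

Keep the prep, because pure mouse FSP1 is expected to lose about that much. The "human-specific" description applies to cells, while in your assay the IC50 values are approximately 13 μM for mouse and 0.33 μM for human. Those figures rest on limited data, so run dilution series against both clean stocks with your substrate concentrations. Then compare your sample with them at the square root of the product of the IC50 values, around 2 μM. Mouse should retain about 85% and human about 15%. Falling reproducibly below your mouse range would suggest carryover, although trace contamination needs mass spectrometry.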